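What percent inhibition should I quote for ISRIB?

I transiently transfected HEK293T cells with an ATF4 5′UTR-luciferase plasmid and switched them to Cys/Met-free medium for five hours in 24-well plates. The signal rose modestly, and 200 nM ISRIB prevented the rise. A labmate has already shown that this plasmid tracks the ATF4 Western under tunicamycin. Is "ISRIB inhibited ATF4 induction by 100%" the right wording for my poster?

**Best answer:** Quoting 100% would probably overstate the block. During Cys/Met starvation, ISRIB can eliminate the reporter's small rise yet remove only some of the induced ATF4 protein. Your labmate's validation applies to ER stress alone.

Collect luciferase and an ATF4 Western simultaneously from fed, starved and tunicamycin-treated cells, each with and without ISRIB. Report (stressed − inhibited)/(stressed − unstressed) for each assay, provided induction clearly exceeds noise, and quote the Western for ATF4. The gap's size isn't established, so until you measure it, write "ISRIB blocked reporter induction."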